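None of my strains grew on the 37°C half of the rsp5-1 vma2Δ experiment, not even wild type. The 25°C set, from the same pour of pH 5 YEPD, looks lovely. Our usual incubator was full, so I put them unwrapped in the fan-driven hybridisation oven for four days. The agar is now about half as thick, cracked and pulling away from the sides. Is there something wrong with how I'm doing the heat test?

Yes, the oven dried out your plates. Four days of moving warm air removed about half the water, roughly doubling the solute concentrations and leaving a surface too dry for growth. The healthy 25°C set shows that the pour and strains were fine, but this run tells you nothing about rsp5-1 vma2Δ at 37°C.

I'd repeat it this way:

1. Use a still-air incubator if you can borrow a shelf. Otherwise, the oven should work with the plates inside a lidded plastic box containing damp paper towels, away from the fan outlet.

2. Check the temperature overnight with a thermometer in a flask of water where the plates will sit. Overheating could have contributed, as many lab strains struggle at 39 to 40°C.

3. Pour about 30 ml per 90 mm dish. Let the spots soak in, then invert the plates and box or loosely bag them, treating both temperature sets alike.

4. Grow wild type, both single mutants and the double at 25°C, adjust to an OD600 of 0.5, and spot 3 to 5 µl of tenfold dilutions. Put all four on each plate so they experience the same conditions.

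5. Expect the rsp5-1 single to grow at 37°C, because YEPD buffered to pH 5 can suppress its temperature sensitivity, while the double should grow much worse than either single. Confirm that rsp5-1 still fails on plain YEPD at 37°C. Suppression may vary with buffer and background, so include plates at 30°C and 34°C if space allows, since a dead single would hide a sicker double.

6. Photograph on days two, three and four, since vma2Δ strains are slow even when doing well.

Wild type should be growing clearly within two days. Put it on a plain YEPD plate in the same box as a check. If it grows only there, the pH 5 medium is adding to the heat stress, so try pH 5.5 with 50 mM MES. If it fails on both despite moist agar and a verified temperature, streak it afresh from the freezer and drop to 35 or 36°C.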